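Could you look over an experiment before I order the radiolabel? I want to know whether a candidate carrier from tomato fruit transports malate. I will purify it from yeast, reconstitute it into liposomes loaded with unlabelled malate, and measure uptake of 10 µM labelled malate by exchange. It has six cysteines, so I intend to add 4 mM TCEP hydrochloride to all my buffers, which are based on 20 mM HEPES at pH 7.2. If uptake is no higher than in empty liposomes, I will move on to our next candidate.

Test the TCEP before you let a blank result eliminate this carrier. With cysteine-free VcINDY, a bacterial dicarboxylate transporter, 5 mM TCEP wipes out succinate uptake into liposomes. TCEP has three carboxylates, and the best guess is that it lodges at or near the substrate site. That result does not tell us how your tomato protein will respond, but similar behaviour would make you discard a real malate carrier. I would proceed as follows.

First, measure the pH of your buffers with everything added. The hydrochloride is acidic enough to shift a weak buffer. Prepare a neutralised stock for the comparison, and use it permanently if the original lowers the pH.

Second, split the yeast membranes in two. Take one portion through purification, liposome preparation and assay with 4 mM neutralised TCEP, and take the other through without it. Changing only the final assay buffer would leave TCEP inside both sets of vesicles.

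Third, match pH, sodium and potassium between the portions, allowing for the base used to neutralise the stock. Load the same amount of malate, and prepare protein-free liposomes for each condition.

Fourth, take several early time points, subtract the protein-free counts, and compare initial rates per amount of incorporated protein.

If both portions transport malate at the same rate, keep 4 mM neutralised TCEP. If the TCEP portion is slower, leave it out. Should the protein prove to need a reductant, try 0.5 mM TCEP or 0.5 to 5 mM β-mercaptoethanol, and put that choice through the same comparison. I suggest those doses because they leave uptake by cysteine-free VcINDY fully intact.

If neither portion works, the comparison has not cleared TCEP. Try β-mercaptoethanol, in case the untreated protein oxidised, and run a known malate carrier alongside. Order the label, and move to the next candidate only if yours stays blank while that control works.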